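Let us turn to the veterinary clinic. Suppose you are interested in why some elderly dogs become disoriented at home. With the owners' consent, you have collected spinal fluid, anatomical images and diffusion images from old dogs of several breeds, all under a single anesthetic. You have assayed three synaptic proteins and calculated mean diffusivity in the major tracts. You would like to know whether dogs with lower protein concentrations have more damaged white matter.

Before you plot one against the other, imagine two dogs with equally healthy tissue, one of which has much bigger ventricles. Its proteins may be diluted. Its diffusivity may read high, because voxels at the edge of a tract include some fluid. Join those two points and you have the downward slope you hoped for, with no difference in damage. Neither an anisotropy threshold nor a white matter volume covariate rules this out.

So measure the ventricles and the cranial cavity. Regress the first volume on the second, and call the standardized residual V. It tells you how large the ventricles are for that head. For each protein and tract, fit diffusivity on protein, age, sex and breed, then refit the same dogs with V included. Show both slopes with confidence intervals, and calculate one minus the adjusted slope divided by the original.

If little is lost, the association is independent of ventricular size. If much is lost, you cannot disentangle it from enlargement, which may itself reflect disease. The supporting evidence is limited and comes from people, so let this comparison tell you whether it matters in dogs.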